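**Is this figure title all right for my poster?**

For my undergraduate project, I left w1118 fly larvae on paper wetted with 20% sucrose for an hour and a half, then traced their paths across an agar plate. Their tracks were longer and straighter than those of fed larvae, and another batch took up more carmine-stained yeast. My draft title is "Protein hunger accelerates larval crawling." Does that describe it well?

**Best answer**

It claims too much, because sugar that strong also leaves larvae thirsty, roughly doubling what they drink. Extra yeast feeding supports protein appetite but does not explain the tracks.

Repeat the treatment, give half the larvae 15 minutes on plain water, and leave half on sucrose. Rinse quickly and compare both with fed larvae, testing crawling and feeding separately. Crawling normally recovers without any protein, which implicates water balance.

Until then, use "Sucrose exposure accelerates larval crawling," and explain that your design cannot distinguish thirst from protein hunger.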